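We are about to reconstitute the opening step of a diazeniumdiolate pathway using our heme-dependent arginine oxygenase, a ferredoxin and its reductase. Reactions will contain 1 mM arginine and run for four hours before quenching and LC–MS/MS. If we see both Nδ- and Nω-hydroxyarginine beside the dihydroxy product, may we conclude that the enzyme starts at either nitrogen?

Those peaks alone are not enough. Dihydroxyarginine disappears from such supernatants within a week at room temperature while monohydroxyarginine increases, presumably through nonenzymatic reversion.

Remove the protein, add an internal standard and keep sealed replicates at room temperature. Analyze them at zero hours, four hours and seven days, distinguishing the isomers by fragments matched to standards. Ask whether either isomer's four-hour gain, as dihydroxyarginine declines, accounts for its starting level. If it does, omit that route from your scheme. If it does not, look for that isomer early in the reaction before assigning it.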